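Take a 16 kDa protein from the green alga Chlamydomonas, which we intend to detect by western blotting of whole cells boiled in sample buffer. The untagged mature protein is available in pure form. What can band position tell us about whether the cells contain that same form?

Distance travelled depends on both the protein and its sample, including salt, lipids and load. Two lanes differing in both cannot isolate either contribution. E. coli whole-cell lysate slows the fimbrial subunit CfaB, so allow for that possibility in algae. It follows that the reference needs the same surroundings as the unknown. Add 500 ng of standard to target-negative algal lysate, matched in buffer and cell density. Run equal volumes of this mixture, the test sample and 500 ng of standard alone, and judge the algal band against the mixture.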